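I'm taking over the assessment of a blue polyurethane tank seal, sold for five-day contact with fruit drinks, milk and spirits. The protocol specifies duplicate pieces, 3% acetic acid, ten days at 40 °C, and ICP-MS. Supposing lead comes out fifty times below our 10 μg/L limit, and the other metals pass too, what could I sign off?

I'd be using a wide margin in one environment to vouch for others. A margin protects against scatter, but a change of solvent can alter what gets extracted altogether.

Here I'd have evidence for the fruit drinks alone. Even fiftyfold wouldn't protect the other uses, because lead from some elastomers is over a hundred times higher in 50% ethanol, and nickel can jump too. Organic additives might be responsible. I could be approving a seal that fails.

Acid isn't necessarily the severest test, so I'd sign for acidic, aqueous foods and mark dairy and alcoholic uses untested. To go further, I'll run fresh duplicates in 50% ethanol alongside the acid, at 2 mL per cm², with the same incubation and their own blanks. Each metal will pass or fail on the higher of its two results.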